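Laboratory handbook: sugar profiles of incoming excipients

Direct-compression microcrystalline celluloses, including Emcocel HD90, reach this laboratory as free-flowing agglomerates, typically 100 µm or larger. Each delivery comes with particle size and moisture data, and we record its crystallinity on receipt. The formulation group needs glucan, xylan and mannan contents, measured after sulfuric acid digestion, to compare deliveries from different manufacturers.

Ball-mill these grades and give them four hours in 72% acid at room temperature. The usual hour can leave cellulose undissolved, making glucan too low and hemicellulose's share too high. An ordinary crystallinity value does not exempt a delivery.

1. Mill the powder, then dry it. Milling breaks up agglomerates that acid probably penetrates slowly, and drying keeps water out of the sample weight.

2. Weigh about 5 mg accurately into each of three tubes. Work in 50 µL of 72% (w/w) sulfuric acid until no dry powder remains, since unwetted material cannot swell.

3. Leave for four hours at room temperature, mixing occasionally. Do not cut this short to protect xylose and mannose, as noticeable losses are not expected. That reassurance does not extend to a 30 °C bath.

4. Carefully add 1.45 mL of water and autoclave at 121 °C for one hour to release the monomers. Include sugar recovery standards to correct for destruction during heating.

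5. Centrifuge and check for a pellet before analysing the supernatant, because the instrument sees only what dissolved.

6. Calculate polymer content (%) as 100 × concentration × hydrolysate volume × dilution factor × anhydro factor ÷ (dry mass × fractional standard recovery). Use 0.90 for hexoses and 0.88 for pentoses. Never rescale the total to 100%, which would disguise incomplete digestion.

7. Record any deficit. Several percent can persist even with this treatment. Test for lignin and extractives before assigning it to cellulose.

8. For each new product, run one-hour and four-hour swells together, including a readily hydrolysed cellulose. The four-hour setting rests on slender evidence, and the separate contribution of milling is unknown. A glucose gain with stable xylose and mannose justifies the longer time, while declining xylose warns of degradation.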